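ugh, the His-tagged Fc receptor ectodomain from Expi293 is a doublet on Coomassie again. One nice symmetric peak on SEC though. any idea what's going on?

Most likely it's glycoforms, and your prep is fine. Fc receptor ectodomains have several N-glycosylation sites, and partial occupancy at one gives a 2 to 3 kDa step that SEC won't resolve.

Denature 2 to 5 µg, add NP-40 to 1%, digest with PNGase F for an hour at 37 °C, and run it reduced beside untreated protein. Include an enzyme-only lane, since PNGase F runs near 35 kDa. Collapse to one band settles it.

If two remain, intact mass on the deglycosylated sample should distinguish O-glycans from clipping. For clipping, harvest earlier and purify cold with protease inhibitors.

For routine binding assays, I'd use a glycoform mixture as it is. For crystallography, express with kifunensine and trim with Endo H.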